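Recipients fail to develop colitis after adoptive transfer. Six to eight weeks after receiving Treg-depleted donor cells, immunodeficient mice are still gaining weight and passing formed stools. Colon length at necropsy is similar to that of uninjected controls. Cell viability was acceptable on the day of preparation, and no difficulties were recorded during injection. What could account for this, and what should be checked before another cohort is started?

The likeliest explanation is that enough Tregs survived depletion to suppress disease, particularly if depletion relied on CD25, which some Foxp3-positive cells lack. A non-permissive microbiota is a close second, followed by poor engraftment.

The quickest way to separate these is to stain blood, or preferably spleen and mesenteric nodes, from remaining recipients for CD45, TCR beta, CD4 and Foxp3, with absolute counts and a wild-type control.

- Plentiful CD4 T cells with a substantial Foxp3 population, near or above the wild-type frequency, suggest Treg outgrowth. Switch to sorting CD4-positive, CD25-negative cells from the brightest 35 to 40% for CD45RB, aiming for at least 98% purity and under 1% Foxp3-positive cells. If you gave CD25-depleted whole splenocytes, first check whether the dose was too high. Around 40 million can protect, because a large conventional CD4 pool rebuilds regulation with help from B cells and residual Tregs. The threshold may vary by colony, so pilot about 20 million (3 million CD4 cells).
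- Plentiful CD4 T cells with few Tregs point to the microbiota, since very clean colonies can develop little disease. Review Helicobacter status, supplier, diet and any medicated feed or water. Use recipients from a colony where the model works, or arrange cohousing or defined colonisation with the veterinary staff.
- Few or no donor T cells indicate failed engraftment. Check the actual CD4 dose and that donors match the recipient background, since recipient NK cells can reject mismatched cells. Keep cells cold and recount immediately before injection. Intraperitoneal injections can miss unnoticed, although rarely across a whole cohort.

Have the existing colons scored histologically too, because weight and colon length can miss colitis. Colon weight per unit length and faecal lipocalin-2 are more sensitive. If either is raised, follow any remaining mice to ten or twelve weeks, protocol permitting, as onset may simply be slow.

Before committing a full cohort, give about five recipients 400,000 to 500,000 sorted naive cells each intraperitoneally, alongside five receiving the current preparation and uninjected controls. Use sex-matched donors, mix the groups across cages and confirm engraftment at three weeks. Disease only with sorted cells implicates the preparation or its dose, while good engraftment without disease in either group means the colony needs attention.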